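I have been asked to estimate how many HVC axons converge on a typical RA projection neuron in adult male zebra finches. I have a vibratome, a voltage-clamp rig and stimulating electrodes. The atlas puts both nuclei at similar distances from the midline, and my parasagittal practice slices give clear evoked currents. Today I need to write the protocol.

I can count only axons that remain continuous between electrode and cell. The atlas locates their endpoints, but the route between them may leave a parasagittal slice. My practice responses show only that some survived.

So I will split the brain at the midline and glue each half, medial face down, on a 26° ramp with its dorsal edge downhill. I will cut at 300 µm, keep the slice richest in RA and incoming fibers, and stimulate about 1 mm dorsal to RA.

That angle rests on one laboratory's unquantified observation, so I should first cut flat and tilted halves from the same birds. Larger maximal currents with similar single-fiber currents would mean better preservation. Otherwise, I will check the tilt's direction and try nearby angles.

At −70 mV, with fast inhibition blocked, I will measure single-fiber currents from successes at 25–75% failures, and accept a maximum only when tripling the stimulus adds nothing. Each maximum divided by the age-matched mean single-fiber current gives my count, which assumes linear summation and remains a lower bound.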